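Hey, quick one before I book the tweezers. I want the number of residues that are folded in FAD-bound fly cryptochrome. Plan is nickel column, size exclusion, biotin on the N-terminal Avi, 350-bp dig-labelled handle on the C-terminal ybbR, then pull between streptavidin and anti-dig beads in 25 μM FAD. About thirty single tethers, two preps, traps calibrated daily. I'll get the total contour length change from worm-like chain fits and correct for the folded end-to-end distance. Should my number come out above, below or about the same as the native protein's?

My first thought is whether the tags could change the fold or weaken FAD binding. Avi and ybbR are short terminal peptides, while FAD sits within the helical domain, and 25 μM free cofactor favours occupancy. To shift the count by 10%, they would have to unfold over fifty of the roughly 540 residues. That seems unlikely for protein that runs properly on size exclusion. Flexible tags are already extended before unfolding, so their length drops out of the change.

I also wonder about the C-terminal tail, which docks beside the flavin pocket and takes the load directly. Blue light or low force could release it before the main unfolding. But that is roughly twenty residues, or 7 nm out of about 190 nm, comparable to likely fitting and calibration errors. I'd use red illumination and avoid interpreting a deficit that small.

So I expect about the same number as in the native protein, roughly 520 to 540 residues. I'd sum all the transitions in each tether's first pull, since refolding may be incomplete, then add the folded end-to-end distance and divide by about 0.36 nm per residue. Go ahead and book the tweezers.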